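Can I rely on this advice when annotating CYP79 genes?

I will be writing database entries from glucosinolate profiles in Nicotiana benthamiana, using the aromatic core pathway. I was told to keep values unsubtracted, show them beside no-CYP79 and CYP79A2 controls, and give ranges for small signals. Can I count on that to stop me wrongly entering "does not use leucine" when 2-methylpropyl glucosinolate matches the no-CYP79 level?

Best answer: Yes, it prevents that false negative, though it won't identify the signal's source. This background disappears when CYP79A2 is added, so a matching signal could be entirely your enzyme's, and subtraction would erase it.

With candidate mean M and no-CYP79 mean B, the contribution lies between max(0, M − B) and M, apart from sampling error and assuming host production doesn't rise. A match therefore allows anything from none to all. Deposit the unsubtracted values with both controls and the pathway name, and enter "leucine use unresolved".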